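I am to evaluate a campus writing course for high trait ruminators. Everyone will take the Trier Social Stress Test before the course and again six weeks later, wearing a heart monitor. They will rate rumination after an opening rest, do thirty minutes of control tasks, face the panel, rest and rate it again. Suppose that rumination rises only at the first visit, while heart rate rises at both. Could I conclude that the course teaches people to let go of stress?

My "after" measurement is also everyone's second encounter with the challenge. Responses often wane with exposure alone, even while the treatment is plainly still being delivered. Female fruit flies kept in cold, short days largely stop carrying yolk by three weeks, yet many resume without rewarming, probably because the arrest weakens. Anything fed to them in between might get the credit.

Here the panel is the cold, and the course would collect the credit. On simple repetition, reliable rumination increases over an early baseline can drop from about four in ten high ruminators to almost none. Heart rate, stress and negative affect can still climb, so they cannot vouch for the induction.

Even finding a third reliably below baseline wouldn't demonstrate relief. Scores can sink before the stressor starts, hiding a later rise, although that is unconfirmed for second visits alone.

So I couldn't draw that conclusion. I'll propose randomising people to the course or a waiting list, with one stress test afterwards. If both visits must stay, I'll keep the resting rating and add another immediately before the stressor. Then I'll count reliable increases and decreases against both baselines, visit by visit, before saying that the response has gone.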